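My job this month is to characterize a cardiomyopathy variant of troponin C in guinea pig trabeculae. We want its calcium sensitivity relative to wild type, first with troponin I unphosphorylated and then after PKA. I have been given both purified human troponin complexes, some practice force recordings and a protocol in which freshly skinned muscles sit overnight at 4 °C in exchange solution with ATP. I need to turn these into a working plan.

I cannot assume that troponin I stays unphosphorylated once it enters the muscle. Kinases left after skinning probably act on it overnight, even when chilled and given no cAMP. Rat tissue can end up near one phosphate per molecule, enough to blunt a PKA response. The mechanism is inferred and guinea pig may differ, so I will blot first. Unless phosphorylation is already low, I will remove it after exchange, since earlier removal allows a night of rephosphorylation.

1. I will finish the exchange and mount the muscle.
2. I will clear ATP with three washes of rigor buffer containing 25 mM imidazole, 153 mM potassium propionate, 1.5 mM MgCl₂, 10 mM EGTA and 1 mM DTT.
3. I will wash three more times with EGTA omitted and 1 mM MnCl₂ added, because EGTA would bind the manganese the enzyme requires.
4. In that solution, I will apply 3,000 units/mL lambda phosphatase for sixty minutes at room temperature.
5. After three ten-minute changes of relaxing solution, I will set sarcomere length and take the baseline straight away, then repeat the curve after PKA.

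My Phos-tag Westerns need fresh, exchanged and dephosphorylated samples, including a time-matched control without PKA. From the bands carrying zero, one and two phosphates, mol Pi/mol is (1P + 2 × 2P)/(0P + 1P + 2P). I want less than 0.1 at baseline. Bands from different species can overlap, so I need human and guinea pig standards.

I will measure the exchanged fraction f separately, using troponin T if the two species resolve. An exchanged sample above (1 − f) times the fresh level would point to overnight kinase activity.

Treatment also dephosphorylates myosin-binding protein C, troponin T and the regulatory light chain, so it would be unsuitable if we needed their native state. I expect higher calcium sensitivity, a shallower curve and slower force redevelopment, with similar maximal force. Each muscle will be compared with its own treated baseline, and I will not attribute the whole PKA response to troponin I.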